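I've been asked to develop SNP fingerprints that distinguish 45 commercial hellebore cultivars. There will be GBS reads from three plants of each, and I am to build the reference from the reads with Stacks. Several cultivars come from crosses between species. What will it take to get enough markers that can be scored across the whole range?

A rushed analysis could declare two cultivars indistinguishable simply because my reference had lost the sites separating them. Some plant GBS sets lose most of their shared tags in cstacks, and almost identical reference tags mask SNPs. I don't know whether hellebores suffer the first problem, so I'll allow for it.

I'll take each plant's ustacks consensus sequences, mark them with its ID, and write them all into a mock FASTQ. That goes through ustacks again at -m 1, with -M 2 -N 4 as a first try for such mixed material. Fingerprints need widely scorable markers, so I'll require 70% presence. Then I'll blastn the survivors against themselves and keep one per group at 98% identity or higher, all before aligning reads.

I also want both merges run at equivalent settings on my deepest and least related samples. If ustacks keeps nearly all the cstacks tags and adds plenty, I'll weed out additions that are repetitive or implausibly heterozygous. I'll choose the fingerprint panel from what remains.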